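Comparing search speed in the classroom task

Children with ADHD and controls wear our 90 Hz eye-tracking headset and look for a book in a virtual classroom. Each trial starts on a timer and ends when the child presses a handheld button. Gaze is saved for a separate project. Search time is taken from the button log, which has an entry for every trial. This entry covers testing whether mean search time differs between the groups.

1. Confirm where the outcome comes from. Saccade measures need percent invalid samples as a covariate when groups are tracked unequally, because gaps can clip eye movements. These times come from a timer and a button, so gaze dropouts cannot alter them.
2. Average the times within each child, because children are the independent units.
3. Fit `search_time ~ group + age + sex` and report the group estimate with its confidence interval. Leave gaze loss out, since it corrects no measurement error here and could absorb real differences related to restlessness.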